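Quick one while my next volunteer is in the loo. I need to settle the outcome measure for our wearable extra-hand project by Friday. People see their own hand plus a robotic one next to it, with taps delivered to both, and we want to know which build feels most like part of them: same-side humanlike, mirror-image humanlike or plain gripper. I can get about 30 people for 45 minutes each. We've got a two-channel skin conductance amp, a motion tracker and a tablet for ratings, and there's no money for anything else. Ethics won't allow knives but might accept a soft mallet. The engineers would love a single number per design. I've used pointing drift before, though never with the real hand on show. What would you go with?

I'd use ownership ratings, and give the engineers each build's synchronous minus asynchronous score with a 95% confidence interval. Subtracting helps remove the credit a build gets just for looking human.

- Average three items rated -3 to +3: "it felt like my hand", "it felt like part of my body" and "it felt as though I had an extra hand". Keep touch-location items separate. A wrong-sided rubber hand can feel less owned while touch is still felt on both hands, and if your mirror-image build does the same, pooling would flatter it.
- Run all three builds with both timings, twice each, using 90 seconds of taps and at least a 500 ms offset for asynchronous runs. Twelve runs with ratings take about 30 minutes, leaving 15 for consent and swaps.
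- Block by build, with five people in each of the six orders, and balance which timing comes first.

Show the raw synchronous means too, because a build can have a big difference score and still not feel owned. A final ranking makes a handy tiebreaker.

Skip pointing drift, since seeing the real hand anchors its position. Skin conductance to the mallet is worth adding only if you need physiological support for a paper. It habituates quickly and is probably too noisy to rank three builds with 30 people, so I'd reserve it for a follow-up on the winner.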